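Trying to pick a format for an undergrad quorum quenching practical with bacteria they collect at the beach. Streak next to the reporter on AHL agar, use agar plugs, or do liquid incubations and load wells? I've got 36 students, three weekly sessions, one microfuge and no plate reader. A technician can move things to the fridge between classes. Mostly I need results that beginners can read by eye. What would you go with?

I'd go with liquid incubations and wells. A purple halo versus no halo is the easiest result for beginners to read, and you can skip the microfuge by loading settled culture. Streaks are cheaper but often ambiguous, while plugs are a reasonable fallback if you're short of pipettes.

In week one, have 18 pairs plate dilutions of sand or seaweed washings on marine agar. Grow at room temperature for two or three days, then have the technician refrigerate them.

In week two, each pair picks four well-separated colonies and inoculates each heavily into 0.5 ml of half-strength marine broth containing 20 micromolar C6-HSL and 50 mM MOPS at pH 6.7. The buffer matters because alkaline cultures destroy AHL and give false hits. Each pair also sets up a no-cell tube and a known degrader, such as a lactonase-positive Bacillus thuringiensis, so everyone sees a positive. Incubate for 48 hours at 25 to 28 degrees, then refrigerate, or better still freeze, until class.

In week three, hand out LB plates freshly overlaid with soft agar containing about 1% overnight CV026 culture. Students punch six wells with the wide end of a sterile tip, following a paper template, and load 30 microlitres each. Colour takes a day or two at 28 degrees, so they'll need photographs or a brief return visit. If they must read results within session three, collect and plate the beach samples beforehand and start at colony picking.

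Have them score a full halo as negative, a small or missing halo on a cloudy lawn as a candidate quencher, and a clear zone as growth inhibition. Rehearse once with the same storage gap to check that the no-cell control still gives a strong halo. Don't swap the broth for seawater-based R2A or casamino acids, which can abolish the halo even without cells and leave you pelleting every culture to incubate with AHL in PBS instead. Keep spare isolates for pairs whose plates fail. Beach samples can contain Vibrio, so avoid 37 degrees, check your local rules on subculturing unknowns, and autoclave everything afterwards.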